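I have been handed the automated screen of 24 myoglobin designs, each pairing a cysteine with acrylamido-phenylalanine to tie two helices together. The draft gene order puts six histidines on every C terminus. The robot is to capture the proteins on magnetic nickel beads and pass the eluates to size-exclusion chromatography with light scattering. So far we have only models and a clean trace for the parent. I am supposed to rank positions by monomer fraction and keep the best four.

My ranking could end up reflecting the purification. With this electrophile, tagged, nickel-purified protein can oligomerize even at good positions, and I cannot assume beads are safer than columns. I will delete the tag from the order, since cleavage afterward may be too late. The robot can instead load cation-exchange plates at pH 6.0 and elute with salt. I will check for truncated chains, incubate overnight near pH 8.5 to encourage closure, and only then score monomer. The evidence is thin and the cause unknown, so I will run one design both ways.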